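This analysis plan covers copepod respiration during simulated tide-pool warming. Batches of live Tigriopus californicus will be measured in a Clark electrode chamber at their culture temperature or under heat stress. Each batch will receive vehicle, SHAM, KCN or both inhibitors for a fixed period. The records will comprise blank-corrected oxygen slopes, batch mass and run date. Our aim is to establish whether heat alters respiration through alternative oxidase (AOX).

The primary outcome will be apparent AOX capacity, defined as rate(KCN) − rate(KCN + SHAM) and compared between temperatures after adjustment for mass and date. It will not be interpreted as normal flux.

We will not use vehicle minus SHAM, because high doses of either inhibitor alone can raise consumption around twofold or more in unstressed animals, an effect that stress may remove or reverse.

Since published findings conflict, we will check each inhibitor against its own temperature's vehicle. Stimulation, or separate reductions totalling well above 100%, will preclude pathway percentages.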